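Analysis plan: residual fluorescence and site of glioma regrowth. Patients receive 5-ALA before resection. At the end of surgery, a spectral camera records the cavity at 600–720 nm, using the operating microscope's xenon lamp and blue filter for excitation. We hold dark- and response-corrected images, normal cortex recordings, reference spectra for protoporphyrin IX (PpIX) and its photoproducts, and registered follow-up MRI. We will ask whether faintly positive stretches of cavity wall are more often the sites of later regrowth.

The regrowth comparison depends on classifying faint pixels correctly, so the background model will be fixed first. Lamp light passing the blue filter reflects from tissue and increases toward the red, sometimes outweighing the falling autofluorescence. Requiring a declining background would inflate uncertainty and probably understate weak PpIX, moving positive wall into the negative group.

1. Each pixel will be fitted as a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra. Only a and cₖ will be constrained to be nonnegative. **The slope b₁ may be positive or negative.**

2. Covariance will be estimated as s²(AᵀA)⁻¹, from residual variance s² and design matrix A. A pixel counts as positive when a exceeds its 99.99% confidence half-width. We will use no fixed concentration cutoff, because blood raises the detection limit.

3. Before unblinding, we will inspect normal cortex residuals and refit those spectra with known PpIX signals added, since the size of any bias is unmeasured.

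We will then relate positive area to regrowth, accounting for clustering within patients. Positivity will mean detectable PpIX, without implying histologically confirmed tumour.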